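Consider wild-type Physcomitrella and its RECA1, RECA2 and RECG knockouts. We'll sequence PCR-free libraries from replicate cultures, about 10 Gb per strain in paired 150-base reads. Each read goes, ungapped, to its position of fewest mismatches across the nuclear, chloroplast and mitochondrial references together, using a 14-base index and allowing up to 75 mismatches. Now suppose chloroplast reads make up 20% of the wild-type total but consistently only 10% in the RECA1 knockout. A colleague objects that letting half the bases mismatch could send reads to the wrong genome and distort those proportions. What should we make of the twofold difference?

Your colleague's objection turns on the difference between the mismatches a read is allowed and those it actually has. A typical 150-base read will match its true origin with zero to a few mismatches. Because all three genomes compete and the best match wins, a site with 60 or 75 mismatches will not take that read away. The loose limit matters mainly for reads with no good placement, such as those containing indels, adapter or rearrangement junctions.

To create your result, about half the knockout's chloroplast reads, roughly 1 Gb, would have to go elsewhere. Losing RECA1 could increase mutations or junctions, but hardly enough to disrupt every second read. Chloroplast sequences inserted in the nucleus can cause ties, but the same reference and rules apply to each strain, so these should affect a similar fraction of chloroplast reads in both.

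The loose limit could also admit some foreign reads, and contamination would inflate the total. However, halving the chloroplast share that way would require about half of every knockout library to be foreign. That is unlikely across replicate cultures, and it would be obvious as a mass of unmapped or badly matched reads. Recounting the existing alignments with a limit of about five mismatches should reassure your colleague, and I would expect the difference to remain.

I would read this as a real, roughly twofold reduction in the relative abundance of chloroplast DNA in the RECA1 knockout. Express it as chloroplast reads per nuclear read, so that changes in mitochondrial DNA do not enter the denominator. If the mitochondrial share is small, the ratio falls from about 20/80 to 10/90, leaving roughly 45% of the wild-type level. Since RECA1 acts in mitochondria, the effect may well be indirect, but the mismatch allowance is not a credible explanation for it.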